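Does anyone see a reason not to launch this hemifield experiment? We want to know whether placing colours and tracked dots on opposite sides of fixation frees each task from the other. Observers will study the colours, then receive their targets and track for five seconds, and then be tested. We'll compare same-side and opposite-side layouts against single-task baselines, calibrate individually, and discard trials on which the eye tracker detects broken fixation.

Best answer: Eye movements are the usual complaint about hemifield work, but your fixation monitoring covers them.

The weak point is that one task is sandwiched within the other. People given such a sequence can maintain one performance by sacrificing the second. A manipulation meant to relieve interference then has nothing visible to relieve in the favoured task.

Here tracking is likely to look unharmed in both layouts, with memory absorbing the loss, probably because observers prioritise the motion. You could mistake that for evidence that tracking is immune to memory load wherever the colours sit.

I'd hold the launch, because tracking during an already running retention interval can hide its cost despite calibration. In both layouts, show the colours and target rings concurrently for about 1.2 seconds. After the motion, deliver the two probes together, and withhold the randomly selected question until they are up. Take only that answer. Then check that the same-side layout produces a cost in each task, observer by observer, before asking whether separating the sides reduces it.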